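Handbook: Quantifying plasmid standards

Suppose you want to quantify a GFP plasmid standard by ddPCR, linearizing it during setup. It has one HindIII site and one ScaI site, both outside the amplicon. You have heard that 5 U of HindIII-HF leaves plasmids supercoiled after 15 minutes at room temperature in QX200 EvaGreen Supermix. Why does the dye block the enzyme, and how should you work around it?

The plasmid does stay supercoiled, and the conditions are responsible, since HindIII-HF cuts the same DNA in its own buffer. Blaming the dye goes beyond that evidence, which neither singles out an ingredient nor explains why ScaI-HF still works.

1. Choose ScaI-HF at 5.5 U per 22 µL. It cuts in this supermix, and its site suits your plasmid.
2. Incubate it with about 140 ng of plasmid in 22 µL of 1× supermix for 15 minutes at room temperature. The test must reproduce your setup, because success in restriction buffer cannot show activity in the mix.
3. Run an agarose gel with untreated plasmid and a digest in the supplied buffer alongside. These locate the supercoiled and linear forms.
4. Look for a shift to linear length, which shows cutting. Expect some circular plasmid to remain.
5. Check the revised ddPCR with blanks and a fresh standard, to reveal background or changed recovery. Judge digestion by the gel, as low counts can persist despite better cutting.
6. When these checks pass, quantify the GFP standard with ScaI-HF.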